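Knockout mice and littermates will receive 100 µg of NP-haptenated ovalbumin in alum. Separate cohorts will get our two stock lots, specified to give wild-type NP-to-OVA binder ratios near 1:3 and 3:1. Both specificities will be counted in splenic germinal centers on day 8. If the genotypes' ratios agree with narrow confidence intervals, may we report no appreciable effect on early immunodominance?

**Comments**

Negative results can mislead when a stimulus pins the readout at its extreme. Ovalbumin with about 17 or more NP groups does this, leaving so few OVA binders that stronger NP dominance cannot show.

That failure requires a nearly absent competitor. With these lots, the minority makes up about a quarter of the identified binders, and each specificity leads once. The ratios are free to move either way, so close agreement supports your conclusion for this antigen and day. Proceed as drafted.

1. Immunize both genotypes with each lot.
2. Count NP and OVA binders among live B220+ Fas+ GL7+ cells.
3. Compare per-mouse ratios, and report their intervals alongside both frequencies and total germinal center size.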